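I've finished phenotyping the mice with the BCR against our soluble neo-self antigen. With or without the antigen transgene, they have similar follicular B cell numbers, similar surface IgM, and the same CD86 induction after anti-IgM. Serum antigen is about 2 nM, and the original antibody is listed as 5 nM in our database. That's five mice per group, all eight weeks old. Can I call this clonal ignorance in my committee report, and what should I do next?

Ignorance is your best bet, but I'd write "no evidence of deletion or anergy, consistent with clonal ignorance." You haven't yet shown how much antigen the cells see. Taken literally, 2 nM antigen and a 5 nM Kd give about 30% receptor occupancy, enough to induce anergy in the soluble HEL model. However, the database value could reflect IgG avidity or a lower temperature, and your serum assay may count antigen with a masked epitope. An antibody can also bind differently as a BCR, so real occupancy could be higher or lower.

First, stain with labeled antigen and repeat your comparisons within the binding cells, since edited or endogenous receptors could hide a tolerant population. Then measure calcium flux and overnight CD86 across titrations of antigen (roughly 0.1 to 100 nM, monomeric and multimerized) and anti-IgM F(ab')2 (0.1 to 10 µg/mL). A saturating dose can conceal mild anergy.

For evidence of encounter in vivo, compare Nur77 directly ex vivo, and stain for bound antigen with a noncompeting antibody, keeping cells cold and washes brief. To estimate occupancy, titrate monomeric antigen on B cells from antigen-free mice and divide the background-subtracted signal at 2 nM by that at saturation. Fab affinity at 37°C is a useful check, but follow the cells if they disagree.

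Matching response curves and unchanged Nur77 would justify calling it ignorance, while raised Nur77 with intact responses would mean the cells sense antigen but remain competent. If it stays ambiguous, transfer labeled cells from antigen-free donors into hosts with and without antigen, and compare IgM and Nur77 after one to three days.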